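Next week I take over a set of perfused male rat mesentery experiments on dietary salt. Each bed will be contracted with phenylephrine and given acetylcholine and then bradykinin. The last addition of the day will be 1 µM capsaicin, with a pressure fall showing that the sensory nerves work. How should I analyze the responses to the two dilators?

Capsaicin pretreatment suppresses endothelial nitric oxide in this bed through calcitonin gene-related peptide released from nerves, and by an hour a prostanoid conceals the loss. That matters for dilators tested after capsaicin.

Mine all come before it, so capsaicin cannot have altered their responses. Its only job is to show working nerves at the end.

I'll calculate each relaxation as 100 × pressure fall / phenylephrine-induced pressure rise, compare the diet groups as usual, and record the final capsaicin dilation as evidence that the sensory nerves were functional.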